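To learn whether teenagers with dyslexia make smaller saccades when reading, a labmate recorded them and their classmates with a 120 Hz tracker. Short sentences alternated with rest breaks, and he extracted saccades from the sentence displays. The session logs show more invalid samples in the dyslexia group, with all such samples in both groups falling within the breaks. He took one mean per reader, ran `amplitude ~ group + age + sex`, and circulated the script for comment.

The script can stand as written. Unequal tracking threatens a comparison when the gaps lie in the stretches from which saccades are measured. With only a few samples per movement, a dropout can remove a saccade or leave just a fragment, so the less well tracked group seems to move its eyes less far. One would then report a second model with the percentage of invalid samples as a continuous predictor, even if the condition itself produced the dropouts.

The percentage that counts, however, is the one for the analyzed period. In these recordings every invalid sample belongs to a break, and the breaks contribute no saccades to the means. Loss during reading is zero in both groups, so gaps cannot have shortened any movement he measured. Adding the whole-session percentage would correct nothing and could cost precision, because it is correlated with group.

He should make his usual residual checks and present the group difference in degrees, adjusted for age and sex, with its confidence interval.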